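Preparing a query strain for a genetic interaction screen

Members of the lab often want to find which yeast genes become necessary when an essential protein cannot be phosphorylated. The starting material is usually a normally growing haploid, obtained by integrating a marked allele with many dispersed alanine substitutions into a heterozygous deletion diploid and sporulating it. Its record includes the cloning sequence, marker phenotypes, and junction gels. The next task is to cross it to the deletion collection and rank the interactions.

Every cross inherits the query's genotype, so establish that genotype before ordering plates.

1. Sequence the full gene from the genomic DNA of candidate haploids from several separate transformants. Nothing in the existing record shows that all the substitutions arrived. The wild-type homolog can erase some during integration, leaving markers and junctions correct, and the screen would then miss interactions that depend on those sites. No dependable loss rate is available. Examine each position, above all those far from the marker or close to a fragment end, and set aside isolates with mixed peaks, which suggest a second, wild-type copy.
2. Review the dissections for four living spores and 2:2 segregation of the marker. Where marked spores fail, sequence the diploid's integrated allele. The complete mutant may be lethal, in which case choosing a healthy query favors an incomplete or rescued one.
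3. Enter only observed substitutions in the screen database. List reverted positions as untested, because reversion alone says nothing certain about their function.
4. If you cannot retain every substitution, use a centromeric plasmid bearing the complete allele and native promoter, which does not have to integrate. Sporulate the deletion diploid carrying it, isolate haploids with both deletion and plasmid, and confirm the allele again. Select for both during the screen. Run a control query with the wild-type gene on the same backbone, as copy number varies.
5. Check that phosphorylation dropped by calculating (mutant shifted signal / mutant total signal) / (wild-type shifted signal / wild-type total signal) within one gel. Use three or more independent samples. The shift is an indirect measure and may not vanish.
6. Examine pathway kinetics and localization, then run the screen, including deletions that disable parallel pathways. These can reveal defects that growth of the query hides. An absence of interactions applies only to the verified sites and screening conditions, since unmapped sites may still contribute.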